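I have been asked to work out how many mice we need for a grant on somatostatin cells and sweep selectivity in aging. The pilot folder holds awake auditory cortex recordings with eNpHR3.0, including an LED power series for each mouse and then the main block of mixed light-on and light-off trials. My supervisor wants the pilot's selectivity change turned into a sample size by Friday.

First I must establish whether the cortex was the same after the power series as before it. I will compare light-off firing, burstiness and sound responses from before any exposure, after the series and at the close of recording.

Excessive silencing can erase responses and leave cortex bursting irreversibly. Both trial types would inherit that state, potentially shrinking the effect, and I would request too many mice to chase an artifact. I cannot tell from the LED settings, since brightness is a poor guide to suppression. Nobody has quantified this risk, and labs disagree about bright light, so our own traces must decide.

If the state held, I can use the pilot's effect and between-mouse variability, allowing for their uncertainty. If it shifted, or strong light preceded every baseline, a small effect settles nothing. I will then request a pilot in fresh mice: record a baseline, step up from dim pulses in silence, stop at the first clear firing increase (25–100% is acceptable), and repeat the state checks. The grant should assume only a partial loss of selectivity.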